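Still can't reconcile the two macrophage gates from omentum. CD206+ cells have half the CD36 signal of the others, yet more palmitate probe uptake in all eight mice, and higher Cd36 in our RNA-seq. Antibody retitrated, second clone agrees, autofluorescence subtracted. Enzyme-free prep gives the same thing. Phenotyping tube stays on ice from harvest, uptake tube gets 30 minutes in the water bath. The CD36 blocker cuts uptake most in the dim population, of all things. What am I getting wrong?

Probably nothing. Cold CD36 staining can rank macrophage subsets backwards for uptake, because it captures only the surface pool. My bet is that your CD206+ cells keep much of their CD36 inside and bring it out when warm, which would also explain the RNA and blocker results. That mechanism is unproven, so test it.

- Warm cells without antibody for your assay's 30 minutes, then chill and stain alongside a cold aliquot. Within each gate, divide warm by cold signal after subtracting background. A ratio above one suggests recruitment to the surface or release of masking ligand.
- Compare surface staining with total staining after fixation and saponin permeabilization. A reversed ranking supports an internal pool.
- Incubate with labelled anti-CD36 for 30 minutes at 37°C versus on ice, including an isotype control. Greater warm accumulation in CD206+ cells supports cycling.

If none differs, check the blocker's specificity with Cd36 knockout cells, especially if it's SSO, which has other targets.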